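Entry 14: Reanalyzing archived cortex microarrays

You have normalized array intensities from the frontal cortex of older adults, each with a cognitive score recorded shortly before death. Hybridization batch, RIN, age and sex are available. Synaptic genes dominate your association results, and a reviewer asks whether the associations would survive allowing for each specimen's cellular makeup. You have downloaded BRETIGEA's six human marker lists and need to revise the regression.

Likely cause: Specimens with fewer neurons contain less synaptic RNA, so adjustment is warranted. However, expect only five lists to be useful. The oligodendrocyte progenitor (OPC) genes share little variation in aged bulk cortex. The software still produces an OPC score, but its value depends heavily on which genes went in.

Remedy:

1. Collapse probes to one value per gene and select each type's top 100 markers, a convenient starting number.

2. Within each list, correlate every gene pair across arrays and take the median Pearson coefficient. Expect about 0.1 for OPCs and 0.4–0.8 elsewhere, treating these as rough guides.

3. Estimate abundance from 50 markers picked randomly from the top 500, or 25 from the top 250 for OPCs. Do this 100 times and correlate the resulting estimates. Nested lists overstate agreement, and testing a score against its own genes is circular.

4. Discard types with both weak marker agreement and poor repeatability. Score the rest by BRETIGEA's SVD method, or by digital sorting using medians of unlogged intensities.

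5. Starting from expression with no covariates regressed out, fit `~ cognition + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Leave out one reference type if the fractions total one.

6. Inspect the estimates. Donors with Alzheimer's disease should tend toward modestly less neuronal and more microglial signal. These are relative shifts and do not count lost cells.

7. Refit without cell terms and show the reviewer both results. Where neurons are depleted, the unadjusted fit tends to inflate neuronal decreases and glial increases and mask the reverse.

Limits: Attributing an association to one cell type needs interaction modeling on the linear scale and replication. The harm from retaining an OPC term has not been quantified, so refit with it to see whether your conclusions move. Reassess OPCs for other ages, regions or panels.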